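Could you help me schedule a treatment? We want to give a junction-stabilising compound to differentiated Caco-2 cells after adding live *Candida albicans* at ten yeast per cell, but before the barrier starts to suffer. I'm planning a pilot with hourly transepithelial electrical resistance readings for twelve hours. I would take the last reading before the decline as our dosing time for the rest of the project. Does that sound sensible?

That rule would have you dosing hours after damage begins. Live yeast send resistance up for about six hours, and your inoculum opens junctions during the climb. Build the pilot around ZO-1 staining at one and two hours, plus membrane ZO-1 and occludin blots at two, four and six. Follow Lucifer Yellow passage for at least seven hours to capture the leak, which appears too late to set your timing. Schedule the compound ahead of the first junction change relative to yeast-free wells, or together with the yeast if the earliest sample is already affected.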